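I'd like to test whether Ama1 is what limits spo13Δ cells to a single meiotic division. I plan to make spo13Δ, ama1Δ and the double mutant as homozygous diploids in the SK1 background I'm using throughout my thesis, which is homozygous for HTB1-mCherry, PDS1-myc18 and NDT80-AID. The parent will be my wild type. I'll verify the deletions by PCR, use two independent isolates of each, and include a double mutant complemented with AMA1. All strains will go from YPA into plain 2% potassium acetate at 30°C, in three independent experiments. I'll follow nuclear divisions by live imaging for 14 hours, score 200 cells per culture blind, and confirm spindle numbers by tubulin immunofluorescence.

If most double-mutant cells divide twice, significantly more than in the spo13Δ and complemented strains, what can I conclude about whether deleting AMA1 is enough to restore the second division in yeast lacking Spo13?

Two of the markers in your background sit inside the process you are testing. Pds1 is securin, which the APC/C, including its Ama1 form, destroys to permit anaphase. Eighteen myc copies could change its turnover or its handling of separase. Ndt80 drives expression of the cyclins, CDC5 and AMA1 itself, so a degron that modestly alters its activity or lifetime could shift the balance between dividing again and leaving meiosis.

There is no auxin in your medium, and you list no TIR1, so induced degradation is not the worry. The tag is still attached to the protein, though. A parent that sporulates normally would be only partly reassuring, because a small effect could become decisive once both Spo13 and Ama1 are gone. HTB1-mCherry concerns me less, as it has no comparably direct role in that decision, and your fixed samples should expose any serious effect of illumination.

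Now think about what your controls establish. Independent isolates and complementation make a stray mutation unlikely, and spindle staining guards against mistaking fragmented nuclei for a second division. If the spo13Δ single mutant divides once, you also know that the tags alone do not restore two divisions. But every strain carries them, so none of these comparisons tells you whether losing Ama1 works alone or needs help from altered Pds1 or Ndt80. Adding AMA1 back would reverse the phenotype in either case.

You could therefore conclude with good confidence that Ama1 prevents the second division of spo13Δ cells in this tagged background. Saying that its deletion is enough in yeast lacking Spo13 goes further. It may well be true, and I am not predicting an artifact, but more repeats in these strains cannot settle it.

Run the experiment, and alongside it make spo13Δ and the double mutant in SK1 with untagged PDS1 and NDT80. A fixed time course scored for nuclei and spindles will do. If most of those double mutants also divide twice while the single mutant divides once, you can say that deleting AMA1 is enough in SK1.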